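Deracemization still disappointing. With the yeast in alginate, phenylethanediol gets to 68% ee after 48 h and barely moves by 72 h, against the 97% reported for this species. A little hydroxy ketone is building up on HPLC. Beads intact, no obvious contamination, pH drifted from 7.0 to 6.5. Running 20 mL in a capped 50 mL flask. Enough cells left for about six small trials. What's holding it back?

My best bet is oxygen, since the capped flask probably starves the oxidation step. The ketone buildup suggests reduction may lag too. I'll run six trials with equal biomass:

- I'll keep one unchanged as the control.
- The second gets a 250 mL flask with a breathable plug at 200 rpm, as do all the rest.
- The third gets 0.5% glucose at 24 h to regenerate NADPH and clear the ketone.
- The fourth uses free cells to expose diffusion limits.
- The fifth gets half the diol to test inhibition.
- The sixth gets replacement beads at 48 h to test for lost activity.

The pH drift is probably harmless. I'll track ee, ketone and diol recovery daily. If only free cells work, I'll make smaller beads or go without.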